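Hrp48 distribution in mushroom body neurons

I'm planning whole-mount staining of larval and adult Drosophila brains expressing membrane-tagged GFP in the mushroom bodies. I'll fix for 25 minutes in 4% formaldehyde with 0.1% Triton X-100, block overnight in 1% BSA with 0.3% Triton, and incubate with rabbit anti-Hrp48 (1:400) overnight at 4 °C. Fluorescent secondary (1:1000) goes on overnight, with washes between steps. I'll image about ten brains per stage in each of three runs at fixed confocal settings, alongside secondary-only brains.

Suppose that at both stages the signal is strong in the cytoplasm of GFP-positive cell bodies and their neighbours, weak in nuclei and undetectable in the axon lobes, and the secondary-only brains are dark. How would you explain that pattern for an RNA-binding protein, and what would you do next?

Let's sketch bright cell bodies outside and dark lobes inside, and ask whether antibody reaches the middle. With a rough tissue diffusion coefficient of 1–10 µm²/s, IgG travels 100 µm within a few hours, against about sixteen available. Could binding exhaust it? A few hundred microlitres at several nanomolar supplies roughly 10¹² antibodies, while ten brains, guessing 100,000 cells each and 100,000 copies per cell, offer 10¹¹ targets. Binding will slow entry, but supply and time look adequate.

Could we be seeing cross-reaction? Dark secondary-only brains don't test the primary, but off-target binding would have to outweigh an abundant protein to create this pattern. Hrp48 is broadly expressed and has established cytoplasmic roles, so stained cytoplasm, including in neighbours, is what we would expect from real signal.

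We also have a detection limit. Kenyon cell axons are roughly 0.2 µm wide and poor in ribosomes, so sparse transport granules could disappear at settings suited to bright cell bodies.

We therefore read this as Hrp48 residing mainly in cell-body cytoplasm at both stages, where most mRNA is, consistent with regulating translation, stability or localisation. A small shuttling pool can still serve nuclear splicing, and a minor axonal pool remains possible. Next we would deplete Hrp48 in mushroom bodies by RNAi or mutant clones, examine lobe growth, guidance and branching, and then pursue its bound mRNAs. Staining those brains also checks specificity, since signal should fall in the targeted cells and persist in their neighbours.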